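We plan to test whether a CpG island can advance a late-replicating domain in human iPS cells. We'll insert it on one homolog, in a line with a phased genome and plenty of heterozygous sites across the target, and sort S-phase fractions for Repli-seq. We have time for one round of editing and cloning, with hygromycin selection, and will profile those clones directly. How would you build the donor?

Most people would worry about resolving the homologs in human cells, but your phased variants cover that.

I would think harder about the resistance gene, which will still be running beside the island when you measure. Equipment left operating inside a system can produce the very response you hope to see. In particular, added transcription can make a chromosomal region replicate sooner, probably because of elongation. Your marker could thus give an inert island an apparent effect, or raise the control enough to conceal a real one.

The guidance on promoters comes from mouse ES cells. There, on a short hygromycin-TK transcript, both CAG and the supposedly mild mouse PGK can advance a late locus. Human PGK supports selection without a detectable shift at that locus, and is nearly always neutral at other positions. That makes it the sensible starting point, though its neutrality in your human cells needs testing.

Build the donor with human PGK, checking the sequence instead of trusting the map. Limit the transcript to roughly 2 kb, end it with a polyA signal, and avoid aiming it at a long gene, since driving one lets even this promoter advance timing. Make cassette-only clones in the same editing round. Their difference between homologs, minus the parental difference, should lie within replicate variation, preferably by multi-fraction Repli-seq. Examine nascent RNA by allele in both sets of clones. If the control moves, or the island boosts transcription, you will need to remove the cassette before crediting the island, so flank it with loxP sites now.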